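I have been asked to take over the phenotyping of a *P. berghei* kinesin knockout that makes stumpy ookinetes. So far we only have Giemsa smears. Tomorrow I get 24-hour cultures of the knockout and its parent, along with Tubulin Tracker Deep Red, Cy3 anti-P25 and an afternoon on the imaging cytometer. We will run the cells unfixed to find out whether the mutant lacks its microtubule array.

My first concern is whether even the parent will stain. This probe enters early zygotes but barely labels intact day-old ookinetes, so both lines could look empty.

I'll make PBS with 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA, break up clumps with a 26-gauge needle, and split each culture. The decisive step is giving one half 2 minutes in 250 µg/mL lysophosphatidylcholine in that buffer, followed by a wash. Both halves then get probe (1:2000) and antibody for 45 minutes at room temperature. I'll run them in calcium- and magnesium-free Dulbecco's PBS after 40 µm filtration, selecting cells by P25 and shape alone.

Other groups have had mixed results, so I need to see peripheral signal appear in the treated parent relative to its untreated half. Even then, only a subset will label. I'll record that proportion for each line and compare the labeled cells. A dark mutant may just have kept the probe out, so any defect needs confirmation by fixed-cell immunofluorescence.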